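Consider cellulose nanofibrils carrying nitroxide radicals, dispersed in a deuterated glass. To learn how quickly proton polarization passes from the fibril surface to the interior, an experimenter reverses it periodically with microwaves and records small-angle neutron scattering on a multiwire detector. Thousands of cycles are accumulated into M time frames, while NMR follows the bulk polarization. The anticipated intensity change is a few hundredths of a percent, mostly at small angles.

Anything a detector does in step with its framing accumulates just as the signal does. Multiwire pixels can oscillate by around 7 × 10⁻⁴, with a phase that advances from row to row. Even illumination largely averages this away, but leaked beam strikes only a few pixels. Their oscillation resembles a transmission change and travels along the wires into the low-Q data. Removing the cycle mean leaves it intact, so the essential measurement is a cycled blank.

1. Examine the image and reduce leakage around the beamstop.
2. Run the matched glass with the sample's microwave cycle, trigger, frames, geometry and beamstop, collecting similar statistics. A dilute dispersion can serve, at the cost of some signal.
3. Avoid scaling frames by a beam spot. Compare its variation with the true transmission change, which is about 0.1 times the bulk polarization change for 3 mm of 94% deuterated material.
4. Put both runs on one scale and form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for each, where the brackets denote the mean over frames k.
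5. Compute C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M). Retain both, since artefact and signal may differ in phase. Add harmonics only if the residuals demand them.
6. Map atan2(S,C) for individual bright pixels. Regular steps between rows implicate the detector. For isotropic scattering, rows through the spots should also agree with strips that miss them.
7. Subtract the blank's C and S from the sample's at every Q. This is the correction itself, and it requires unchanged detector behaviour.
8. Separately, fit the uncorrected Z with the signal model plus a smooth background varying in both Q and time. Include polarization-dependent incoherent scattering, constrained by NMR. Report disagreement between the routes as systematic uncertainty.

These magnitudes rest on a single detector, so establish your own. A blank with demonstrably negligible modulation need not be subtracted.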